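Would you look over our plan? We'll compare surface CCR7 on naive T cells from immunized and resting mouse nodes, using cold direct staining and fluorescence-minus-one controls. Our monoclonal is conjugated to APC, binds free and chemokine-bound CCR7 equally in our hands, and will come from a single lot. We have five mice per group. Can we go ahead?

Measuring through one site, in tissues with different amounts of its binding partner, does invite a question. Covered targets go uncounted, much as lipids on a membrane can be missed when blocking protein gets there first, possibly by covering them.

But the partner has to interfere with the probe. With clone 4B12, bound CCL19 can do so, making cells from chemokine-rich nodes look dim although their receptors remain. Labs' results on that are mixed, so its users should check with paired acid-washed and mock-washed aliquots.

Your antibody sees the receptor whether or not it is occupied, so stripping would add nothing. Go ahead with direct staining. Keep the cells cold, treat both groups identically, and compare background-subtracted median fluorescence within the naive gate.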